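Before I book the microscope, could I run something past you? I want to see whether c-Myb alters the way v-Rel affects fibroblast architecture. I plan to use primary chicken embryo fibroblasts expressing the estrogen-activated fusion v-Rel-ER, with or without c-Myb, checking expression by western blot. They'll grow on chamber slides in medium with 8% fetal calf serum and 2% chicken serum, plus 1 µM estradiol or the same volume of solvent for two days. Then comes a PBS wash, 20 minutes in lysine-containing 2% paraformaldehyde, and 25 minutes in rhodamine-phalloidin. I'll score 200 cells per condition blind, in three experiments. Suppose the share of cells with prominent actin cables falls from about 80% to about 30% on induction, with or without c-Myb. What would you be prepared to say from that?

Let's begin with what we see. Phalloidin reports filamentous actin, and our score responds to whether it is gathered into thick bundles. If Rel did nothing, we would expect about 80% in both groups, unless the treatment or staining removed cables some other way.

Estradiol is the obvious candidate, since the solvent control doesn't separate hormone from Rel activation. But it would have to strip cables from over half the cells that had them, and keep them that way at two days. Fibroblasts are weakly estrogen-responsive, serum binds some of the hormone, and gross cytoskeletal toxicity generally needs higher concentrations. Cable loss, meanwhile, fits Rel transformation well. We can add empty-vector cells with estradiol cheaply, but we should expect them to keep their cables.

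Could we be hiding cables, given that there is no detergent step? Phalloidin is small and can enter formaldehyde-fixed cells, and 80% positive controls would show that it did. Entry would have to fail selectively after induction, which is unlikely and would leave cells dim overall instead of showing redistributed actin.

So we could say that activating v-Rel-ER markedly reduces prominent actin cables, and that c-Myb, at the level expressed, neither prevents this nor noticeably changes the uninduced score. That assumes most cells carry c-Myb, since the blot gives a population average. We would keep the claim to this endpoint at two days, because c-Myb could still alter the speed of the change, adhesions or other aspects of transformation.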